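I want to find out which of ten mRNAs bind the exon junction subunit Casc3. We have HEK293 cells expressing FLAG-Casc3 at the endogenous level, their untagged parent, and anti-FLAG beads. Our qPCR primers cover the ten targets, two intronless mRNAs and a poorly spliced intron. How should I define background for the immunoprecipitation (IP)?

Overexpression is the customary worry with tags, but your endogenous level answers that. More important is that some of your possible baselines are negative only by reputation. A comparator already partway towards the test condition narrows the gap. In gene editing, control clones can make unexpectedly little of the target protein, possibly concealing what a knockout does.

Your intronless and intronic amplicons carry that risk. Casc3 and eIF4A3 crosslink to both kinds of RNA, so dividing by them could erase your weaker targets.

Use the untagged parent instead, with identical anti-FLAG beads. Calculate percent input for each amplicon in each line, divide tagged by untagged, and report both recoveries. Run the intronless pair as potentially weak binders, with no-RT controls. Some labs do find particular intronless transcripts negative, so check yours: a true negative should match the untagged IP and be insensitive to Casc3 depletion.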